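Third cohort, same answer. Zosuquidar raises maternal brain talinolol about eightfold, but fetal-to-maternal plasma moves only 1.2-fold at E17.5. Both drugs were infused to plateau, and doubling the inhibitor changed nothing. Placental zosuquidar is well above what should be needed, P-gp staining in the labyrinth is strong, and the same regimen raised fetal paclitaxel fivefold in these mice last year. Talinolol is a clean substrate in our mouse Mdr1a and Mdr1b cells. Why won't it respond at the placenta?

Most likely, talinolol crosses the placenta mainly by a route that P-gp cannot intercept. Mouse P-gp lies between two syncytial layers whose cytoplasms are joined by connexin26 gap junctions. A narrow, fairly hydrophilic drug can probably pass through these and skip the membrane carrying P-gp, a shortcut that brain capillaries and your cells lack. Bulky, lipophilic paclitaxel travels through membranes, where P-gp catches it. Your controls make failed inhibition unlikely, so I would stop adjusting zosuquidar.

The bypass is unproven, so check that talinolol's minimal projection diameter is below the roughly 1.4 nm pore, and test the alternatives. Measure binding in both plasmas, then get the unbound fetal-to-maternal ratio without inhibitor at two or three infusion durations.

- A stable ratio near one suggests that gap junction, paracellular or carrier-mediated exchange swamps efflux, leaving no room for a rise. Co-infuse labelled mannitol, since similar early transfer clearance would support an aqueous route, whether paracellular or through gap junctions.
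- A low ratio that keeps climbing means the fetus lags behind the maternal plateau, with slow entry largely independent of P-gp. Infuse longer and sample amniotic fluid, which can act as a reservoir.
- A low, stable ratio suggests another route of removal, which can coexist with the bypass. Test talinolol in Bcrp and Mrp2 cells, then block any hit alongside zosuquidar.

To confirm that P-gp contributes little, compare null and wild-type littermates from Mdr1a/1b heterozygous crosses, where I would expect little difference. If you simply need a placental P-gp probe, return to paclitaxel or validate saquinavir. Avoid digoxin, which also responds poorly here. The talinolol result is still worth reporting, because it shows that a brain interaction need not predict a fetal one in mice. It cannot exclude an interaction at the human placenta, which has only one syncytial layer.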